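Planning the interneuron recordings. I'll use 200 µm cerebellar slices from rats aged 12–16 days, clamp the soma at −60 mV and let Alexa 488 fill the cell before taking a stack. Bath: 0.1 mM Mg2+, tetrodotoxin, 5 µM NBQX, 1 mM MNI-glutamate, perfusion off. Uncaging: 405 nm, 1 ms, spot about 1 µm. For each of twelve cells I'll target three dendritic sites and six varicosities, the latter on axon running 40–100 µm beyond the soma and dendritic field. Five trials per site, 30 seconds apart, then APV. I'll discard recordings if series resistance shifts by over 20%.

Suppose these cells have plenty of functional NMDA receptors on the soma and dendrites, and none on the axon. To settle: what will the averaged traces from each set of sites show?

The varicosities lie at least 40 µm from any of the cell's receptors. That distance matters because, with perfusion off and Mg2+ low, glutamate spreading back to a dendrite could mimic an axonal response. Could enough get there? Each flash releases at most 1 mM in a few femtolitres. Spread over a 40 µm radius, that falls to roughly tens of nanomolar or less, even before uptake, whereas NMDA receptors need around a micromolar for substantial activation. Thirty seconds between flashes allows ample clearance. Spillover would matter within a few micrometres of a dendrite, but it is negligible at these sites.

The dendritic averages will therefore show clear inward currents at −60 mV, rising over roughly 10–20 ms and decaying over tens to hundreds of milliseconds. NBQX removes the fast AMPA component, and APV will abolish the slow current.

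The varicosity averages will be flat within the noise, with no current locked to the flash, and will look the same before and after APV.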